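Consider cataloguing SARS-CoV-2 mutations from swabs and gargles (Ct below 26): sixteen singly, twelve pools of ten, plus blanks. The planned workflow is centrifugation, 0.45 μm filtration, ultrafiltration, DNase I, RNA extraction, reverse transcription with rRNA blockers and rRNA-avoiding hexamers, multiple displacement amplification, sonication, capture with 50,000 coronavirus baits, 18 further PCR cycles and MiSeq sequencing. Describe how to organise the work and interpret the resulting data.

Record each specimen's Ct, pool specimens with similar values, and keep an aliquot of each. Matching matters because a gap of 3.3 cycles means roughly tenfold more template. Carry blanks through every batch, separate pre- and post-amplification work, and give the 28 libraries and the blanks unique dual indexes.

These specimens contain far more human and bacterial nucleic acid than viral RNA, so could that background swamp the reads? It would have to survive several independent selections. Centrifugation and filtration remove cells, DNase digests exposed DNA, the blockers and hexamers suppress rRNA copying, and capture typically enriches targets by roughly hundreds- to thousands-fold. A Ct below 26 also means ample starting virus. As a rough estimate, 20 million paired 150-base reads give 200 Mb per library. Even if only a tenth were viral, the 30 kb genome would average about 700-fold raw coverage, well above what consensus calling needs. Background should therefore not limit the catalogue.

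Trim the reads, remove human sequence, align to the reference, and discard duplicates and chimeras. Check that blanks contain negligible viral sequence. For single specimens, call consensus bases at about 20-fold depth or more, and report thinner positions as missing. In a balanced pool, a mutation carried by one person is expected in roughly 10% of reads, so require a few hundred-fold depth and support on both strands. Unequal inputs and amplification shift those fractions, so score mutations as detected in a pool, and use the saved aliquots to count carriers or confirm unusual calls.

The workflow should deliver near-complete consensus genomes and lineages for most or all of the sixteen individuals, plus a list of mutations detected in each of the twelve pools.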